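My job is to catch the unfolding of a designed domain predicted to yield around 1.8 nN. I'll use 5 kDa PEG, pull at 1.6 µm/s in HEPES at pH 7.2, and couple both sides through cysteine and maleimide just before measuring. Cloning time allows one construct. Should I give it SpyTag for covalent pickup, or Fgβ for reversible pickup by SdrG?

Choosing a handle also decides whether the rest of the chain gets pulled once or many times. When a link grows stronger under loads that it survives, a releasable connection can leave the whole chain stronger than a permanent one does.

For me those links are the maleimide adducts. With SpyTag, they could break below 1.8 nN, and I'd have spent my only construct on traces that end too soon.

Covalent pickup can lower the maximum on these anchors. The likely reason is that repeated reversible pulls open the succinimide rings by hydrolysis, particularly on the tip, whereas a covalent tether breaks in its weaker, closed form. I'll choose Fgβ/SdrG, which can reach roughly 2 nN. I'll keep cycling each working tip, and check what fraction of fingerprinted single tethers actually reach 1.8 nN.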